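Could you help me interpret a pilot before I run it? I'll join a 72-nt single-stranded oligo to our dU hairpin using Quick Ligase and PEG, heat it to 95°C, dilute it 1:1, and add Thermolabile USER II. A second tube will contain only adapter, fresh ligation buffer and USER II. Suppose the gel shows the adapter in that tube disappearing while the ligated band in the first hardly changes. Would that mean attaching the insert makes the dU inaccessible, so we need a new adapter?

That result would not justify a redesign. Expect only about a tenth of ligated product to be cut in that mixture, even though free adapter in fresh buffer is cut almost completely. The same product cuts well once purified and placed in CutSmart. The obstacle might be an inhibitor in the heated ligation or the half-strength buffer, but the cause is unknown.

Split your pilot ligation three ways:

1. Add USER II directly.
2. Add USER II with CutSmart at 1×.
3. Mix 10 µL ligation with 40 µL water, purify on an RNA Clean & Concentrator column, and elute in 10 µL. Digest 5 µL with 3 µL water, 1 µL 10× CutSmart and 1 µL USER II (1 U/µL) for 15 minutes at 37°C.

Give each an identically handled no-enzyme partner, run a denaturing gel, and calculate cleavage as 1 − (treated ligated band/untreated ligated band). The third route should reach about 85%, at a cost of roughly 10% of picomole-scale material. Keep your adapter, and adopt that route unless a column-free arm also cuts well.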